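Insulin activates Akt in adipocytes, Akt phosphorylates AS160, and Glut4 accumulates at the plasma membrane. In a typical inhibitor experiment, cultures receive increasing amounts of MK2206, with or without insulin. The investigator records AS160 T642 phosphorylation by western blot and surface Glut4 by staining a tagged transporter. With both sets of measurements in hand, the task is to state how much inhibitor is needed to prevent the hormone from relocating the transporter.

Suppose translocation requires phosphorylation above some threshold, one possible but unproven mechanism. Rising inhibition crosses that threshold before phosphorylation reaches zero. Hence a substantial band can accompany a complete block, and demanding its disappearance overshoots.

Only surface measurements locate the crossing. Define Δ(d) as stimulated minus unstimulated surface Glut4 at dose d. Select the smallest d with Δ(d)/Δ(0) below a predetermined 5–10%. If Akt inhibition causes the block, inhibitor-resistant Akt2-W80A should restore Δ there, so require that rescue.

Published evidence is mixed; plot both readouts to check your system.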